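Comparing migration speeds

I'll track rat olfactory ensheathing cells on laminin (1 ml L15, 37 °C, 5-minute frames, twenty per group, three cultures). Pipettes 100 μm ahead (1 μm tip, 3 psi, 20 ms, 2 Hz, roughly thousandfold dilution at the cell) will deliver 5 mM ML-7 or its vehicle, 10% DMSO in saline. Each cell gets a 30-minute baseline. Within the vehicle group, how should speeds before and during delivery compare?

A pressure pulse of 3 psi for 20 ms through a 1 μm tip ejects a tiny volume, roughly of the order of a picolitre. The flow dies away close to the tip, and the contents reach a cell 100 μm away largely by diffusion. Repeated pulses therefore maintain a fairly steady gradient with very little mechanical force at the cell.

The 10% DMSO might look capable of collapsing a leading front, and applied directly it could. After roughly thousandfold dilution, though, the cell sees about 0.01%, a tenth of the 0.1% routinely tolerated in culture. Even a cell that halves its distance to the tip would only roughly double its exposure. Accumulation is also negligible: an hour at 2 Hz gives 7,200 pulses, or something like ten nanolitres in a 1 ml bath, bringing the bath to around 0.0001% DMSO. Neither the solvent nor the puffing should be strong enough to alter migration, and L15 holds its pH in air over the recording.

Vehicle-treated cells should therefore keep their leading fronts and migrate at about the same mean speed during delivery as before it. Individual cells will speed up or slow down, but across the twenty, the ratio of speed during delivery to baseline speed should be close to 1.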